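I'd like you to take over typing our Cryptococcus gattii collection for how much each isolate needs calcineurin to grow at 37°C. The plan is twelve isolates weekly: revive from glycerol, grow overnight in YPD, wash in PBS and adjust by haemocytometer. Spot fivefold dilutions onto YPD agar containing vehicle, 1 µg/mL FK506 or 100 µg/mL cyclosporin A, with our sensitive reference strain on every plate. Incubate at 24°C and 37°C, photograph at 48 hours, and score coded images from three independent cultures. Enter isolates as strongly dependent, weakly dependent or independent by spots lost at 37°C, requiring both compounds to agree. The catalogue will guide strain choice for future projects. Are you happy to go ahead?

What the plates record is growth in the presence of two drugs, so the question is how reliably that reflects growth without calcineurin. General toxicity should be exposed by the 24°C plates, and poor heat tolerance by vehicle at 37°C. Capsule and cell size could distort optical density, but you are counting cells. Degraded drug or a cool incubator should be caught by the sensitive reference. None of these calls for a change.

The harder part is the route from agar to enzyme. Each drug must cross the cell envelope, escape export, bind its immunophilin and then inhibit enough calcineurin to stop growth. Requiring agreement protects you against a defect in FKBP12 or cyclophilin A alone. However, both drugs are large, hydrophobic molecules, so low permeability or active efflux could weaken them together. Abundant calcineurin could also leave enough residual activity under either drug. The reference shows that the plate works, but cannot show that the enzyme is inhibited inside a different isolate.

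This makes the categories unequally secure. Losing growth with both drugs specifically at 37°C is good evidence of dependence. Continued growth could mean either that calcineurin is dispensable or that it is still working. That error would repeat across all three cultures, and someone choosing an apparently independent strain could build a project on it. Higher doses would not settle the matter, particularly as cyclosporin is already near its practical solubility limit.

I am happy to run the plates as described, with two changes. I would enter the results as inhibitor sensitivity, leaving dependence unresolved for weak responders and non-responders. Before anyone uses those as calcineurin-independent strains, I would delete CNA1 in a few representatives, with complemented controls, and test growth at 37°C. I am confident that the drugs alone cannot establish independence, though I cannot predict how many isolates would be misclassified.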